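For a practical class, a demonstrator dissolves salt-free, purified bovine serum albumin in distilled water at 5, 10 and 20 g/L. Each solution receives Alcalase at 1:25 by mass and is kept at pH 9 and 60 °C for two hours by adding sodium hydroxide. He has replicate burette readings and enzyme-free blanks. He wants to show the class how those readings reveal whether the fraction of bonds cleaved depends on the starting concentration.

Each broken peptide bond creates a carboxyl group and an amino group. At pH 9, the carboxyl group is ionised and a fraction α of the amino groups remains unprotonated, so each cleavage releases α protons on average. The base replaces what these protons neutralise.

Comparing concentrations would mislead if the stock brought other solutes with it. Whole citrated plasma does, and it needs dialysis because its small solutes depress hydrolysis even in dilute runs. This albumin is salt-free and dissolved in distilled water, so the series can be analysed as it stands.

Subtract the blank to obtain V mL of base of normality N. The bonds broken amount to V × N / α milliequivalents, out of m × h in m grams of protein. The percentage cleaved is therefore 100 × V × N / (m × α × h). Use α = 0.992, and take h, the peptide bond content in meq/g, from albumin's composition.

Plot this percentage against concentration. Any trend beyond replicate scatter can be read as a loading effect at this enzyme ratio.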